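Read a saturation-transfer NMR map hastily, and you may decide that a sugar residue never touches a protein when it is actually a key contact. The method needs sharp spectral lines, and a contacting residue's lines can broaden until they vanish, probably through exchange between bound and free states. More generally, a thing can be in the right place and unable to report it.

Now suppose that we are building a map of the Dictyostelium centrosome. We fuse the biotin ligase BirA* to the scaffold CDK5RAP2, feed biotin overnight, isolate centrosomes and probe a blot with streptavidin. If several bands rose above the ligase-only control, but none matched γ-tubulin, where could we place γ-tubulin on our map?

This signal also has a second condition, and whatever fails it will look distant. The sugar needed sharp lines, and our protein needs to accept biotin. We could end up drawing a true neighbor too far away.

In BioID, readiness to accept biotin can outweigh proximity. Dictyostelium γ-tubulin happens to label weakly even when it carries the ligase, although that fusion labels CDK5RAP2 and CP148 strongly. So we can't place it yet. Confirm by antibody that it is present, then make it the bait. Strong, specific labeling of CDK5RAP2 supports putting the two together, and faint self-labeling alongside it says that γ-tubulin is probably just a poor substrate.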